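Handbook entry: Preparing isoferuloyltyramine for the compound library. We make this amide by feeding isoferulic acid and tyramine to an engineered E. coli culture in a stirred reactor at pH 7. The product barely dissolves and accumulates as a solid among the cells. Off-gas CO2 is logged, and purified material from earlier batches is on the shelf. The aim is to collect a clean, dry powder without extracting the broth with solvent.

1. Add no seed crystals or old precipitate. Seeding is the usual route to larger crystals, but with the related feruloyltyramine it can clog the filter without raising titer. That evidence is thin, so judge any seeded run against an unseeded one by filtration time and recovery.
2. Feed the acid at about 5 mM/h with 10% excess tyramine, at 22–28 °C and OD600 50–75. These are feruloyltyramine settings, so confirm that substrate is consumed.
3. Let dissolved product overshoot its solubility, because it falls again once solids form.
4. Wait out a brief dip in CO2 output. A lasting dip with accumulating substrate means metabolism is failing, so slow the feed if early or harvest if late.
5. Assay supernatant and whole broth, dissolving the latter at pH 11. The difference is precipitated product.
6. Vacuum-filter promptly through 16–40 µm sintered glass, which passes cells. Stored broth can filter poorly.
7. Wash once or twice with 30–50 mL of 2% HCl and dry. Check filtrate loss and mass purity, since HPLC peak area misses salts and debris.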